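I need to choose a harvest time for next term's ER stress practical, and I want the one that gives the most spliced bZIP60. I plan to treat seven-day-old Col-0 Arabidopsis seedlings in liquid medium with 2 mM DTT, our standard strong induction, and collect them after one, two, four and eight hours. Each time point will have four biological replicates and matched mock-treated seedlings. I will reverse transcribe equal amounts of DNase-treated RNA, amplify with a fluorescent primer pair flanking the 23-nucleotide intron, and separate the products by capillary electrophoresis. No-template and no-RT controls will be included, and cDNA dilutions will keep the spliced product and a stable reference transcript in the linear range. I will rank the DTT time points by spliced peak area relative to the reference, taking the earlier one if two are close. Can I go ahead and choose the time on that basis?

The quantity I need is the amount of spliced transcript, so dividing its peak by a stable reference is the right measure. The fraction spliced could mislead me, because stress can also raise total bZIP60 expression, but I'm not ranking on that. Equal RNA input and the reference should absorb differences in recovery and reverse transcription.

Some RNA will have been cut by IRE1 without being ligated yet, and some will already have been spliced and degraded. Neither will amplify across the junction, which is fine, because the students won't detect those molecules either. Genomic DNA would give a product the size of the unspliced form, and the DNase treatment and no-RT controls cover it anyway.

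The two products share primers and nearly all their sequence, so a spliced strand could pair with an unspliced one and move into a separate heteroduplex peak. That would take signal away from the peak I'm measuring. But these hybrids mainly accumulate as PCR approaches its plateau, and my dilutions keep me in the linear range. Standard fragment analysis with fluorescent primers also separates denatured strands, so each labeled strand should run at its own length, with 23 nucleotides easily resolved. The same dilutions should expose serious competition for reagents, and any slight advantage for the shorter product ought to be similar across time points.

DTT will gradually oxidize in the medium, and by eight hours the seedlings may be either adapting or suffering. Either could lower the signal, but the same will happen in class under the same treatment, so it belongs in the comparison. The matched mocks will show whether handling or time of day contributes. The true maximum might fall between my samples, though I only need a dependable harvest time, and four replicates should distinguish any difference big enough to matter in a practical.

I'm confident the design answers the question. I'll go ahead as planned, choose the time with the most spliced product relative to the reference, and take the earlier one if two are close.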